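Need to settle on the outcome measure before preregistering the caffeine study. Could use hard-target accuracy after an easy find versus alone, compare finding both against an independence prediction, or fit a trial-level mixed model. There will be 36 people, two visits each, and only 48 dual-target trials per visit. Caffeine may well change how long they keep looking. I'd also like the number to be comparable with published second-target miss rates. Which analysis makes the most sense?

I'd preregister the trial-level logistic mixed model as the test, and report hard-target accuracy alone minus accuracy after an easy find as the effect size. The model handles unequal trial counts, and the percentage-point difference is comparable with published figures from tasks with similar instructions and feedback. Tell people to expect zero, one or two targets. Without feedback, promising at least one keeps them searching until their first find, which can raise the single-target baseline and inflate the cost.

Model hard-target detection from trial type, caffeine and their interaction, plus visit and its interaction with trial type. The caffeine by trial type interaction is your primary test. Include random intercepts for participant and display, participant slopes for the effects of interest, and a stated order for simplifying if it won't converge.

The catch is that keeping only trials where the easy target came first drops those where the hard one was readily spotted, which tends to inflate the cost. Use matched displays, and register the independence comparison as a sensitivity check, comparing the rate of finding both with the product of the single-target rates. I'd promote that to primary if your pilot suggests caffeine changes which target is found first.

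Make time spent searching after the first find a secondary outcome. Don't adjust for it in the main model, because that could remove the very effect you're after. Report single-target and dual-target accuracy separately too, since caffeine could move just the baseline.

Simulate power before registering. With perhaps 35 usable dual-target trials per visit and a similar baseline count, you can probably only detect a change of about eight points or more.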